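A porous culture insert is meant to show whether cells can pass lipid to one another without touching. Yet recipients can stay unlabelled across it while taking up lipid from the donors' unfiltered medium, possibly because the pores hold back large carriers. Contact then seems necessary when it is not.

Staining whole insect glands is meant to show which species store lipid inside them. In some species the gland wall stops the dye, and the contents appear only after puncturing. Both methods give the same blank whether nothing is there or nothing gets through.

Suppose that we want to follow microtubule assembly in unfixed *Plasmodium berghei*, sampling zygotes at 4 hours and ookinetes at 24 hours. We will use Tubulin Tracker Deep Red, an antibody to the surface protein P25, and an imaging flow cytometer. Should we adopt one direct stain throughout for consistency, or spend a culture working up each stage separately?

One probe must enter two differently built cells, and identical handling does not ensure identical delivery. The dye corresponds to the travelling lipid, the ookinete's exterior to the insert or gland wall, and its roughly 60 peripheral microtubules to the hidden contents. Zygotes show a focus with direct staining, but intact ookinetes can exclude the dye. A uniform protocol could therefore report disassembly just when the array has been built.

Work up the stages separately, particularly as laboratories have had mixed results. Stain the zygotes directly. Since thousands of ookinetes cannot be punctured like glands, open them chemically. Give half the 24-hour sample 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and stain both halves at 1:2000 for 45 minutes at room temperature. Gate on P25 and shape, and look for peripheral signal confined to the treated half. If you find it, keep the treatment for that stage, expecting only some cells to label and reporting that fraction.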